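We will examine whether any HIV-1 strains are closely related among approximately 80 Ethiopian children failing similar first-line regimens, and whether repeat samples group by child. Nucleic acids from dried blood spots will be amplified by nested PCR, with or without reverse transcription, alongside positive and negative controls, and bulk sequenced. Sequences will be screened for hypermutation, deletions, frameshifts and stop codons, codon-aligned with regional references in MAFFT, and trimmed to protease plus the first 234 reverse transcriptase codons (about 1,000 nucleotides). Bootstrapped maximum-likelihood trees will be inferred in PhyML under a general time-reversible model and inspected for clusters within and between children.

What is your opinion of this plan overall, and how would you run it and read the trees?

Shared regimens can select identical resistance mutations in unrelated viruses. However, these involve a handful of positions, whereas unrelated subtype C sequences differ at roughly 50 or more of your 1,000. Convergence may move weak branches, but is unlikely to create tight, well-supported clusters.

Blood spots also contain proviral DNA, and drying and storage can degrade RNA, so some reactions will sample archived virus. Your defect screen removes the most misleading sequences, and intact archived variants should still group with their own child. Carryover from punches or nested PCR could mimic linkage, although clean negatives, including blank card punches, make widespread contamination unlikely.

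I think the plan is sound. Run it with plenty of Ethiopian references, and repeat the tree without resistance codons as a check, expecting the same close groups. Define clusters beforehand, for example by at least 90% bootstrap support and at most 1.5% distance, also examining 3% because children may have been infected for years. Expect repeats to group by child and most children to remain separate. Re-extract misplaced repeats and near-identical samples from different children. Confirmed pairs indicate related strains, perhaps through a shared mother or local network, without establishing direct transmission.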